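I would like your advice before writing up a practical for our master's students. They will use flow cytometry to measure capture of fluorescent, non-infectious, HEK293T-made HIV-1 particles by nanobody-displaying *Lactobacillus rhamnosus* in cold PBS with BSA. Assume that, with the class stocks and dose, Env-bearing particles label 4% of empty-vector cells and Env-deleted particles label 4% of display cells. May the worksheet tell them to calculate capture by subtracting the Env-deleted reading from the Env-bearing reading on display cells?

Yes, it may. That calculation goes wrong when Env-deleted particles stick more than Env-bearing particles do on empty-vector cells, and with this species the excess can be about threefold. You would then add methyl-α-D-mannopyranoside during binding and subtract the Env-bearing, empty-vector reading.

Your assumed controls are both 4%, so the two subtractions are identical and there is no excess for the sugar to remove. Have the students bind, wash, fix and count in the existing buffer, then subtract their Env-deleted reading as the worksheet proposes.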